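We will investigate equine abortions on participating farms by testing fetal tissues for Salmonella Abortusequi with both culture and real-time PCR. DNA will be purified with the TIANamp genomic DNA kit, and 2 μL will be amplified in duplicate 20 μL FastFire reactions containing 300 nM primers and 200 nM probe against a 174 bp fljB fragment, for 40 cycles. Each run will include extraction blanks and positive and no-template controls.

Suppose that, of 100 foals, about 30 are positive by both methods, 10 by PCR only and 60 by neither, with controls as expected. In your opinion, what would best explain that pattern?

Your two methods respond to different things. Culture needs living bacteria that can grow out and be recognized, whereas PCR needs only a few intact copies of a short DNA sequence. Aborted tissue may be autolysed, overgrown, frozen or exposed to antibiotics given to the mare, all of which hurt culture more than PCR. Abortusequi can also be overlooked on selective plates because it often produces little or no hydrogen sulfide. Missing a quarter of infected fetuses is plausible under field conditions.

Could something else give the same signal? The fljB gene encodes phase 2 flagellin, and other serovars share the e,n,x antigen of Abortusequi, so a related Salmonella might amplify. To explain your ten, though, it would have to be common in these fetuses and also escape culture. You would expect to recover other serovars from at least some of them, so this is unlikely when Abortusequi is already being isolated from 30.

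Stray DNA is the other candidate. If the ten held no target of their own, laboratory contamination or nonspecific probe signal should tend to produce late, inconsistent duplicates and occasional positive blanks. Your clean controls and 60 negatives argue against a general problem. Blanks cannot see transfer during necropsy, however, and heavily infected fetuses could contaminate instruments. That might account for an odd case, particularly a weak positive sampled just after a strong one, but explaining all ten would take repeated lapses.

The best explanation is that PCR is detecting real Abortusequi that culture missed because the organisms were few, dead or overgrown. The absence of culture-only positives fits that well. I would read this as about 40 positive foals, 30 confirmed by culture, and expect generally later threshold cycles in the other ten. Re-extracting any borderline cases from the interior of the tissue would firm up those individual calls.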